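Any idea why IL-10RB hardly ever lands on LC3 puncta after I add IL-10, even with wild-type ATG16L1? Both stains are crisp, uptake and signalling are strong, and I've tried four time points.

Most likely the receptor does meet LC3 but moves on or is degraded too quickly for you to catch it, assuming you aren't already blocking lysosomes. If each vesicle is only briefly double-positive, overlap stays low at every time point, however good the staining.

I'd start by pretreating with 100 nM bafilomycin A1 for one to two hours, keeping it in when you add IL-10, and fixing at 30 and 60 minutes. You may need to tune the timing for your cells. Slowing trafficking and degradation should let overlap build up, more so when ATG16L1 has its WD40 domain. Bafilomycin does block V-ATPase-driven LC3 lipidation onto endosomes, which needs the same domain, but that's no reason to avoid it for IL-10RB. An optional parallel set, preloaded for about four hours with E64d and pepstatin A at 10 µg/ml each, checks the explanation: if both treatments reveal overlap, rapid turnover is likely. Include vehicle and no-cytokine controls, plus ATG16L1 knockout or WD40 deletion cells if you have them.

The second possibility is that you're counting the wrong receptor pool. Total staining includes newly made receptor, particularly with overexpression, which can swamp the small fraction you care about. After pretreatment, label an extracellular tag or epitope on ice for 30 minutes, wash, then warm with IL-10, keeping the drug present. Report the percentage of receptor vesicles carrying LC3, since most LC3 puncta will be unrelated autophagosomes.

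Third, a thin LC3 coat on endosomes can be missed even when autophagosomes look crisp. Compare cold methanol with formaldehyde and saponin, and avoid Triton. An hour of 100 µM monensin, without bafilomycin, should give LC3 rings if you can detect endosomal LC3. Stably expressed LC3B may help if the endogenous signal is too faint.

Take z-stacks, score blind, and estimate chance overlap by rotating one channel within a cytoplasmic region, because the inhibitors crowd cells with puncta and can produce a convincing false increase.

If overlap still sits at chance, the receptor may simply make little use of LC3 compartments in your cells, as strong uptake and signalling don't require it. I'd then test the ATG16L1 link directly by co-IP or proximity ligation, and follow trafficking with EEA1 and LAMP1.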